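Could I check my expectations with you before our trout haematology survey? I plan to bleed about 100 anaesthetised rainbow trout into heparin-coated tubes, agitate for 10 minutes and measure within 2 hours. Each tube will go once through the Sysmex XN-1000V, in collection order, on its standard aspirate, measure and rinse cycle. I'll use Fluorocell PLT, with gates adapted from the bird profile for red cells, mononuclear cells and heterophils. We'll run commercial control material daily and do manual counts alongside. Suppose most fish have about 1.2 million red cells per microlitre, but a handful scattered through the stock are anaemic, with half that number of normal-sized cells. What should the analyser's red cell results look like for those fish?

The analyser counts individual particles in a known volume, using electrical pulses in the impedance channel, or scatter and nucleic acid fluorescence in the optical channel. Trout red cells are large and nucleated, so the adapted gates matter, but normal-sized cells from an anaemic fish should fall in the same gate as those from a healthy one. There will simply be fewer events.

Cells left from the previous tube could add to those events, especially as an anaemic sample will usually follow a normal one. The error is approximately the carryover fraction multiplied by the difference between the samples. Allowing a rough 1% after the standard rinse, a true 0.600 million per microlitre would read 0.606 million. Raising it even to 0.7 million would require about 17% carryover, which implies a gross rinsing fault that the manual counts would expose.

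Leukocytes and thrombocytes also take up dye and could be counted as red cells. However, they are generally smaller and together number roughly tens of thousands per microlitre. Even with no red cells present and all of these misclassified, the reading would be only around 0.1 million or less, far too little to replace the missing 0.6 million. Conversely, settling or clotting could make a healthy fish appear anaemic, but this is unlikely in fresh, heparinised blood mixed as usual before aspiration.

The anaemic fish should therefore read about 0.6 million red cells per microlitre, clearly separated from the majority near 1.2 million, wherever they fall in the run. Haematocrit should also be about half, with mean cell volume essentially unchanged, and haemoglobin should be roughly halved if each cell contains the usual amount. The manual counts should agree within counting error.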